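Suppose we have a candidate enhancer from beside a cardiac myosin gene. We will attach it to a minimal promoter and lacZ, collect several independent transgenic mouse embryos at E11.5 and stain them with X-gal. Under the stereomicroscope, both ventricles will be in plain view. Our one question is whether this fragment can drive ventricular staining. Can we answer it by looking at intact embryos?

Think about which claim you will be making. There is a claim that calls for extra work with embryos like these, namely that an enhancer acts in the heart and is silent in the liver. Some enhancers annotated that way do stain the liver, an observation resting on expert eyes and individual embryo images, with no measurements behind it. To claim a silent liver, you would go back and score that organ on purpose, then section a few seemingly negative embryos with controls.

Now read our question again. We are asking whether the ventricles turn blue, and we can see the ventricles. Imagine that the liver is full of reporter activity. Does the answer change? It does not, because a fragment that works in two organs still works in the ventricles. Liver sections would cost you days and leave the conclusion where it was.

So examine the intact embryos in the ordinary way, with a stained nontransgenic littermate for comparison. If ventricular staining recurs across independent transgenic embryos, conclude that the fragment drives expression in the ventricles.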